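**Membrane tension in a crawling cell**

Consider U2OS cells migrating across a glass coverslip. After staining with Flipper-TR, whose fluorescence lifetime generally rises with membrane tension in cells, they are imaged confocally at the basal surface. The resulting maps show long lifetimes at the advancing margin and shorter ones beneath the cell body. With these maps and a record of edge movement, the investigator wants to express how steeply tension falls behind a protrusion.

Two signals overlap in such maps, and their shapes distinguish them. Protrusion produces a nearly linear decline of about 0.2 ns over 10 µm or more. On top of it lies a narrow rim, 1–2 µm wide, which also borders retracting and actin-arrested edges. The likely cause is optical mixing with unadhered membrane, whose lifetime is about 0.25 ns longer than that of membrane attached to glass. Subtracting interior from margin counts both signals and can roughly double the answer.

The gradient must therefore be measured beyond the rim. Assign front and rear by edge motion, and average lifetime in 0.5 µm steps of distance d from the nearest edge. The distance at which the pooled rear profile levels off gives the width to exclude at both ends, with 2–3 µm a sensible first choice. Fit each remaining front profile to τ(d) = a − G·d, ending at 10–12 µm or at any earlier plateau in the pooled data. Report G in ns/µm.

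These limits are working estimates. A sound window gives an almost flat rear profile, although thin lamellipodia may still mix both membranes further inward.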